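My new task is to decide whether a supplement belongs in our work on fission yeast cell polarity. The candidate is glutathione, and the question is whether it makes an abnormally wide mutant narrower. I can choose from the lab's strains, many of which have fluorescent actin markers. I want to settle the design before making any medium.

The natural first move would be to treat a Lifeact-GFP strain and look for slimmer cells. I could not trust a negative from that. In hob3∆ at 30°C, with the glutathione-degrading enzyme gene dug1 deleted, untagged cells narrow to near wild type while tagged ones appear unchanged. Whether the reporter masks the response or the eye misses it is unsettled. For a different mutant, I would need to check whether the same happens.

Removing the tag is only part of the design, because hob3∆ with intact Dug1 does not narrow either. I therefore want untagged wild type, mutant and mutant lacking dug1. All three get untreated controls, or I could mistake the deletion's own large benefit for an effect of glutathione.

The cultures will spend 16 hours at 30°C in liquid EMM2, with or without 1 mM glutathione, in three biological replicates. I will stain with calcofluor, measure across septa and subtract treated from untreated width for each genotype. I will accept a negative only after making those measurements.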